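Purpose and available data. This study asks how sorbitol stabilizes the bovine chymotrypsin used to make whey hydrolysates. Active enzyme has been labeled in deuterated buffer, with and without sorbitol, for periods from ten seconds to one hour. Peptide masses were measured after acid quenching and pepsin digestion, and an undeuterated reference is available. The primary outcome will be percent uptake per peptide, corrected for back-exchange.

Normalization. The customary first choice is one control fully deuterated in 6 M guanidine. However, chymotrypsin might cleave itself during that incubation, depleting peptides containing aromatic residues or leucine. We will therefore deuterate two aliquots, one pretreated with TPCK until assayed activity is abolished and one given solvent. Vulnerable peptides will be normalized to the inhibited aliquot. TPCK covalently modifies the catalytic histidine, so that peptide will use the solvent aliquot or, if absent there, remain uncorrected. Because supporting evidence is limited, we will attribute losses to self-cleavage only where inhibitor prevents them.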